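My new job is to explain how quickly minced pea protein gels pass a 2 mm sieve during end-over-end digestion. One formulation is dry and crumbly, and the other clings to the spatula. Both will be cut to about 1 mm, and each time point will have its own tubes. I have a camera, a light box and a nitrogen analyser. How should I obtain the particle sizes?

Repeated sampling could deplete the digest and skew later readings, but separate tubes mean that I needn't worry about that.

What gives me pause is that I have to decide what counts as one object. It is tempting to spread things out until each has a clean outline. But wherever pieces hold on to one another, the unit that gets through a gap or fails to is the whole bundle, and tidying the sample erases it.

The clinging formulation is my candidate for this. If I dilute it, or photograph only fresh mince, I could record 1 mm fragments while the sieve receives much larger masses. I would expect too much passage and blame the deficit on slow enzyme action.

I know that sticky pH 3 whey mince can stay partly on a sieve after tumbling, while pH 5 mince of the same fineness clears it. Clumping is the probable reason, though the evidence is thin, and pea protein needs its own check.

So my first picture at each time will be of undisturbed digesta. I'll slide one tube's contents into a wide dish, add nothing, and photograph immediately. I'll tilt it to see what is joined, switch off watershed splitting, and record the share of area in objects wider than 2 mm. Only then will I dilute it for a second picture. The crumbly gel will gauge accidental overlap, and a matching tube will go through the sieve, with minimal, identical rinsing, for comparison.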